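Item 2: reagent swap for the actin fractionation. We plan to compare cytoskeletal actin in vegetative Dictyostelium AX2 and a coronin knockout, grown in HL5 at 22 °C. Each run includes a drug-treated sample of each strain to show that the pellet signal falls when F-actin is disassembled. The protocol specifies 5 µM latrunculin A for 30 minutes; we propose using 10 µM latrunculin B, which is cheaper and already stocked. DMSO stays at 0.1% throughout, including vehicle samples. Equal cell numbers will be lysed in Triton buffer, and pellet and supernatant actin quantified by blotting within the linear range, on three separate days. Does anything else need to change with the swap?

The blot measures how much actin sediments after Triton lysis, and that signal is meant to represent cytoskeletal filaments. Between the two lie the assumptions that band intensity tracks amount, that samples are comparable, and that the pelleted actin is polymer rather than trapped or aggregated protein. Linear-range detection covers the first, and equal cell numbers with both fractions measured cover the second. The drug-treated sample tests the third, so the replacement need only cause clear filament loss through an actin-specific mechanism.

Latrunculin B, like latrunculin A, binds actin monomers and prevents their assembly, allowing existing filaments to disappear through turnover. It is generally less potent, but the dose has been doubled, and 10 µM is an ordinary working concentration for disrupting actin in Dictyostelium. Exact equivalence is unnecessary because the control must show a fall, and the strain comparison itself comes from samples without drug.

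Loss of activity in the medium is a concern with latrunculin B chiefly during long incubations in serum. HL5 contains no serum, and exposure lasts only 30 minutes at 22 °C. Solvent effects cannot distinguish the new protocol from the old, since DMSO remains at 0.1% in treated and vehicle samples alike.

The knockout deserves separate thought because coronin promotes filament turnover, and a monomer-binding drug depends on that turnover. The mutant might consequently retain more pellet actin after treatment. However, this would apply equally to latrunculin A, and half an hour is long compared with the seconds to minutes over which these amoebae remodel their actin. The plan also does not treat the residual pellet as a zero to be subtracted, so unequal residues would not bias the main comparison.

The only remaining assumption is that the stocked compound works in both strains, and every run already tests this directly, on three separate days. A preliminary titration or a comparison with latrunculin A would largely duplicate that information. The swap to 10 µM latrunculin B can go ahead with the rest of the protocol unchanged.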